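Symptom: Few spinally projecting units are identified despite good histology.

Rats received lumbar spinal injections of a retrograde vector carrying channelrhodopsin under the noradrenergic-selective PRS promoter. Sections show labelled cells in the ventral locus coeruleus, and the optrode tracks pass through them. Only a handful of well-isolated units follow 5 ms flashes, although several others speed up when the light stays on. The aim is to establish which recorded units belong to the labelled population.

Assign tags by the rise in firing during 1 s pulses, and accept units that fail to follow brief flashes.

**Cause.** Retrograde labelling gives small photocurrents, and these neurons charge slowly. Approximately, latency = −τ ln(1 − ΔV/(IR)). With a time constant τ of 36 ms, resistance R of 220 MΩ and distance to threshold ΔV of 10 mV, a current I of 300 pA takes 6 ms, but 60 pA takes 50 ms. Demanding tight locking, or shelving slow units as ambiguous, loses roughly a third to a half of light-excited cells. Timing rules guard against indirect excitation, yet activating these neurons appears to inhibit untransduced neighbours.

**Fix.** Pilot the repeats, spacing and statistical threshold, then hold them constant.

1. Collect two minutes of baseline. Look for broad spikes and a burst followed by a pause after contralateral hindpaw pinch. Search ventrally with light, since spinally projecting cells may be silent.
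2. Give ten to twenty 1 s blue pulses at about 20 mW, 15–20 s apart, waiting longer if firing has not recovered.
3. Compare each pulse's spike count with the preceding second. Tag consistent increases (paired permutation test, p < 0.01) if evoked and spontaneous waveforms match.
4. Mark unaffected or inhibited units untagged when nearby responses confirm illumination. Use ambiguous only for poor isolation, inconsistent responses or doubtful light delivery.
5. Give twenty pulses each of 5, 20, 100 and 200 ms, 3–5 s apart. Report latency, jitter and spike probability without withdrawing any tag.

**Checks.** Confirm that opsin is restricted to dopamine β-hydroxylase-positive cells, and keep strict timing if it is not. Unresponsive neighbours argue against heating or arousal, and opsin-free rats test for artefacts. Untagged cells may still project spinally. The evidence is thin, comes partly from young rat slices and is mixed across labs, so verify critical identities by antidromic collision testing.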